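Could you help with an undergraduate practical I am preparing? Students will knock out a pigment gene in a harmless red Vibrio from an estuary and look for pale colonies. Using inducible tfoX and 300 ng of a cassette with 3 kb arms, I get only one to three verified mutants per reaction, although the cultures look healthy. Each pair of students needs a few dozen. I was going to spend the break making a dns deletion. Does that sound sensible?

So few mutants can arise when TfoX is plentiful but QstR, the other regulator needed for DNA uptake, runs short. Removing Dns would leave that shortage in place, so try the quicker experiment first. Build one inducible operon with tfoX followed by qstR. Test it beside your present plasmid and an empty vector, keeping 300 ng throughout, and plot replicate ratios of resistant colonies to viable cells logarithmically. Weak but real transformers are the likeliest to benefit. Support comes from very few strains, so confirm the gain before planning your class around it.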